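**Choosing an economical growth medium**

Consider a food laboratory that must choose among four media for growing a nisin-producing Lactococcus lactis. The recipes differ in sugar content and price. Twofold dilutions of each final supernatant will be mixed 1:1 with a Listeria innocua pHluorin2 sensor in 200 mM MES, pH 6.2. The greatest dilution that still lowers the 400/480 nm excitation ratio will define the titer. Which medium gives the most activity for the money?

A cost comparison is only as sound as the titers behind it, and the media may differ in final acidity as well as nisin content. Lactate-rich supernatant near pH 4–4.5 can suppress this sensor's fluorescence and eliminate its two excitation maxima in spite of the buffer. The resulting ratios cannot define an endpoint. Dilution eventually removes the acid load, but weak activity may disappear along with it, so the error need not affect all four media equally.

Begin by bringing every supernatant to pH 6.2 with 1 M NaOH, which keeps the maxima intact. Note the volume added, and dilute in pH 6.2 buffer. Measure emission at 520 nm under 400, 440 and 480 nm excitation. A well is usable only if twice its 440 nm signal is less than the sum of the other two. This criterion exposes a lost spectrum, although it has no demonstrated effect on scoring accuracy. Reassay failures at pH 6.2 instead of entering them as inactive.

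Multiply each titer by the adjusted volume divided by the original volume. Then divide by the medium's cost per liter and select the highest value.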